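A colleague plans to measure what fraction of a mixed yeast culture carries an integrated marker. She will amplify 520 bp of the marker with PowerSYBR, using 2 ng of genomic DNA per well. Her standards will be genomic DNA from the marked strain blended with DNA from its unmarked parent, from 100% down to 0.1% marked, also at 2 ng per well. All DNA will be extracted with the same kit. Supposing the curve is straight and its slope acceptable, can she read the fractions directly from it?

Yes, her plan is sound. A long amplicon in PowerSYBR does deserve a look at what the wells contain. In such assays, wells with very little total DNA, typically plasmid standards diluted in water, amplify less efficiently than DNA-rich samples. The samples then read too high, even when the slope looks acceptable. That is the situation that calls for non-target carrier DNA in the master mix.

Here, however, every standard and every sample contains 2 ng of yeast genomic DNA, prepared in the same way. Her lowest standard has few marker copies, but the parent strain makes up the rest of its DNA. The efficiency gap depends on total DNA and not on target copy number, so nothing sets her standards apart from her samples. However background DNA exerts its effect, it does so equally in both.

She should run the plate as designed, fit Cq against the logarithm of the marked fraction, and read each culture's fraction from that line.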